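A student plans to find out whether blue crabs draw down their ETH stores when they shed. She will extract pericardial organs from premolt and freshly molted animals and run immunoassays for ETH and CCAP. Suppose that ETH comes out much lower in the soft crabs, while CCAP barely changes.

**Does this establish depletion?**
No. In shore crabs, ETH is concentrated beside the branchiocardiac veins, CCAP is widespread, and incomplete organs can yield far less ETH. Blue crabs may share that risk.

**How should she test CCAP as a control?**
She should start with a few intermolt crabs, keeping one organ whole and dividing its partner into vein regions and remainder. CCAP must track any ETH loss.

**What should she report?**
Unless she verifies complete organs in both groups, she should give the amounts recovered and no depletion percentage.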